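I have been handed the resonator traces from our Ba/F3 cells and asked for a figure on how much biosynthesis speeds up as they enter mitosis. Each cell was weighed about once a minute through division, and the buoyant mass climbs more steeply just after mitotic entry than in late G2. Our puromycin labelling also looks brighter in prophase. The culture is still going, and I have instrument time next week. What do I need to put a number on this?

I need another set of traces, with swelling blocked. Animal cells swell by roughly 10–20% in early mitosis. The water weighs almost nothing in medium, but solutes entering with it could register. If a cell adds about 2% in 15 minutes, a further 0.3% inflates my rate by about 15%. The brighter labelling doesn't reassure me, because translation can rise while swelling causes the extra mass gain. Dry mass would count solutes too.

So I will weigh cells every minute in vehicle or EIPA, a sodium–proton exchange inhibitor, starting at 10 µM, added one to four hours before mitosis and left in. I will settle on a dose where volume or density shows suppressed swelling and G2 growth holds up. If our entry marker relies on swelling, I must verify timing another way.

For each cell, I will fit the last 30 minutes of G2 and the first 15 of mitosis, divide each slope by its window's mean mass, and take the mitotic-to-G2 ratio. Sliding fits of 4–10 minutes will show whether I have strayed into the slowdown before metaphase. The inhibited rate is my better proxy for net biosynthesis, and the mean vehicle ratio minus the mean EIPA ratio estimates the swelling-associated part.

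That only works if EIPA leaves translation alone. I will give ten-minute O-propargyl-puromycin pulses with and without it, identify prophase by phospho-histone H3 plus cyclin A, and normalise to G2 in the same sample. I won't enrich by arrest, which suppresses growth.

If the excess vanishes with translation unchanged, I will call it swelling-associated and report translation separately. If translation also drops, I can't separate them. If the excess survives verified inhibition, extra biosynthesis is more plausible. The anaphase stall should remain.

The evidence behind this is thin, ion uptake is only proposed, and EIPA also affects pH and macropinocytosis. I can't borrow a fixed correction, and secretion stays uncorrected.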